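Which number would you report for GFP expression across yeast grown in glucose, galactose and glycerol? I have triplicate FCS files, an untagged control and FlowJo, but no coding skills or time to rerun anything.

Report the median GFP fluorescence of single cells, minus the untagged control's median, as the mean ± SD of your three replicates. Medians resist the bright outliers that distort means.

- In FlowJo, gate cells on FSC-A versus SSC-A, then singlets on FSC-A versus FSC-H. Add the GFP-A median in the Table Editor and export to Excel.
- Subtract untagged cells grown in the same carbon source, since autofluorescence varies. If you have only one control, use it throughout, say so, and treat values near background cautiously.
- Check the histograms. If there are two peaks, report percent positive (above the control's 99th percentile) and the positive cells' median.

Export median FSC-A too, because glycerol-grown cells are usually smaller, which could explain a modest drop in GFP.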